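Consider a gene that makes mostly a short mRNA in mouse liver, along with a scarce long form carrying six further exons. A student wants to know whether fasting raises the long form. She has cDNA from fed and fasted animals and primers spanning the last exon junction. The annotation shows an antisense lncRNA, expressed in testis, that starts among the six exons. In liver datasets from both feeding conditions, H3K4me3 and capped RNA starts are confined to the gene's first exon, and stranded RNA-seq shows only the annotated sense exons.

The last exon junction is a suitable target, provided that the long mRNA is the only transcript carrying it. That condition can fail when an antisense promoter inside the gene fires in both directions. The resulting sense RNA splices its own first exon onto the remaining host exons, as happens at Trdn in mouse heart, and the forward primer must then be moved upstream of the internal promoter.

Here the liver data show that promoter to be silent in both fed and fasted animals. It has no active chromatin mark, no RNA starts and no new exon beside it. Its activity in testis has no bearing on these samples, so the student should use the primers she has.

She should determine the amplification factor per cycle, E, from a dilution series, confirm a single product, and include controls without reverse transcriptase. For each sample she calculates Q = E^(Cq of calibrator − Cq of sample), using pooled fed liver as the calibrator. Dividing by the geometric mean of Q for stable reference genes gives the relative abundance of the long form.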